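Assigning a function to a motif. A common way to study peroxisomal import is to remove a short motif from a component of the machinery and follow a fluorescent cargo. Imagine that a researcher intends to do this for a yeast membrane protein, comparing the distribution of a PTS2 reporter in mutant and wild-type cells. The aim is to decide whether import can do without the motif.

Normal import cannot settle this while carrier is plentiful. Oleate-induced budding yeast lacking the Pex13 KPWE motif appear normal at native Pex7, but develop a pronounced PTS2 defect with about tenfold less, although wild type keeps importing. For other motifs such masking is unproven, so start with that reduction and soften it if wild type falters. Confirm equal depletion by blot, include a PTS1 control, and examine native-level membrane fractions for Pex7 buildup. When only the mutant's PTS2 cargo fails, classify the motif as necessary under carrier limitation.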